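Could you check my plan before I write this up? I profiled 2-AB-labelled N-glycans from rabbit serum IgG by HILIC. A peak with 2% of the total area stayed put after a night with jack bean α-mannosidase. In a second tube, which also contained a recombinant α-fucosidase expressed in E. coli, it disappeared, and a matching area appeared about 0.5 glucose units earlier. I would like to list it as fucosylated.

Go ahead and list it that way. I would hesitate if you had used bovine kidney fucosidase, which can carry trace β-N-acetylglucosaminidase. Overnight, that contaminant may uncap GlcNAc-terminated glycans and let mannosidase destroy peaks that never contained fucose. Such a result needs a separate glucosaminidase digest and a mass check. Your enzyme is recombinant, so it brings no kidney enzymes with it, and the shift fits the loss of one core fucose. Record the positions of the parent and product, name the enzyme source, and take the abundance from your undigested profile.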